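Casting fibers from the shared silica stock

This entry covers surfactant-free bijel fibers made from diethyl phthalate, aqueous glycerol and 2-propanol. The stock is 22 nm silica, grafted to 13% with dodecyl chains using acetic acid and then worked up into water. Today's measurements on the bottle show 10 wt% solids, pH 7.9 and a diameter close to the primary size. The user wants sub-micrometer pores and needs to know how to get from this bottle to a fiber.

Acid-grafted silica gives coarse domains when it enters alcohol from water near pH 3, which is where three water washes alone leave it. This stock reads 7.9, already within the desired range of 7–8, so proceed with the ordinary solvent exchange.

1. Centrifuge the stock as supplied and redisperse it in 2-propanol, then repeat. The second exchange removes water that would shift the precursor composition.
2. Finish at 30–40 wt% solids and check particle size, since centrifugation can leave aggregates.
3. Mix the liquids to about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, with 16 wt% particles. Count the alcohol in the stock so that the mixture stays near critical.
4. Extrude into toluene, which extracts the alcohol and starts phase separation.
5. Move a spare piece into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide. This liquid is for imaging only and is used because plain hexane can break up the fiber.
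6. Measure pores from center to edge by confocal microscopy, because the surface may be finer than the interior.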